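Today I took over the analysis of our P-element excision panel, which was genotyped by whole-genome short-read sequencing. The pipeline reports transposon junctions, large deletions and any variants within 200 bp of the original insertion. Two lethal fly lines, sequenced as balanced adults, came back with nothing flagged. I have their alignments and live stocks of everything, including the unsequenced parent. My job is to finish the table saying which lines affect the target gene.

I should call small variants across the whole gene and several kilobases around the insertion, using the parental chromosome for comparison. An excision line with no remnant can still carry an indel of a few bases 1–2 kb away. That is too small for our deletion caller and too distant for our variant window, so an empty report cannot clear the gene.

1. For now, I will enter both lines as having an intact site, unexamined flanks and an undetermined cause of lethality.
2. I will reset the window to at least 2 kb on each side, enlarged to take in the full transcript and promoter, and inspect coverage throughout.
3. I will have that interval sequenced in the parent and background strain, and compare the other alleles too. Against the assembly alone, inherited polymorphisms would look just like new lesions.
4. I will retain every change unique to a mutant, with no filter on size or coding effect.
5. About half my reads come from the balancer, so I will move the lines over a GFP balancer and collect nonfluorescent embryos. Independent PCR and Sanger sequencing of their DNA will confirm candidates and fill coverage gaps.
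6. I will cross each line to a spanning deficiency, independent alleles and mutants in neighboring genes. Failure to complement the deficiency and the alleles implicates the target, whereas survival over the deficiency points elsewhere.
7. If the target is implicated, I will request transgenic rescue and expression measurements for it and its neighbors. Normal RNA levels would not exclude a small lesion, and rescue would identify the gene without proving that a particular indel is responsible.

The evidence for distant lesions is slim, their origin in excision repair is inferred, and their maximum distance is unknown. If the crosses point here and my window is clean, I will widen it to look for regulatory changes.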